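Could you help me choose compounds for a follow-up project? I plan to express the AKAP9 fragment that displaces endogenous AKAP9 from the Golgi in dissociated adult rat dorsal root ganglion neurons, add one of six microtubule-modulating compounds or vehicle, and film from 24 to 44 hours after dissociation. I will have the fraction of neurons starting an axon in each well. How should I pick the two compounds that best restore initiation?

First secure the defect you hope to rescue. That fragment reduces long-term viability in these neurons, so a compound that merely keeps cells alive could top your ranking.

Start with CRISPR knockout. Nucleofect fresh cells with a BFP-marked Cas9 construct targeting AKAP9 and a membrane GFP, using 0.5–1 µg of each and at most 2 µg altogether. Run a non-targeting guide at equal DNA. Stain sister coverslips for AKAP9 and GM130 at 48 hours, and also at 24–30 hours, since depletion that early is not established.

Film every 10–20 minutes with 20–50 ms exposures. Score initiation blind among living, initially axonless neurons, and tally deaths separately for every compound.

Knockout permits imaging this late, but it has not been shown to improve survival. If losing Golgi AKAP9 is itself harmful, it may only postpone the damage, so follow marked neurons from 24 to 68 hours.

Rank the compounds once Golgi AKAP9 falls, controls grow axons, knockouts survive as well as controls, and an independent guide reproduces the defect.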